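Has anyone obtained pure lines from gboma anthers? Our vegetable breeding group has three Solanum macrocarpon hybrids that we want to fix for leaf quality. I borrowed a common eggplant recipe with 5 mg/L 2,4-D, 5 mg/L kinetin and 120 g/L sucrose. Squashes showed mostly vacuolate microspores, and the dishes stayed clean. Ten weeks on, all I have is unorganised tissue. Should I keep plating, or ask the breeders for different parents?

Test an auxin-free zeatin riboside medium beside your current one before doing either. In common eggplant, the induction medium can decide whether correctly staged anthers make callus or embryos. Repeating a callus-only recipe is unlikely to help, and replacing the parents could discard usable material.

1. For each hybrid, confirm by microscopy which anther length is richest in vacuolate microspores. Do not borrow lengths from another species.
2. Hold buds from young plants at 4 °C for 24 hours, then surface-sterilise them.
3. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Plate three replicates of 15 anthers per hybrid on each medium, concave side down.
4. Keep them dark at 35 °C for eight days, then at 25 °C under diffuse light for 16 hours daily.
5. After induction, subculture every 15 days on 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
6. Inspect from the first week, sectioning some globular structures to verify them. Responsive eggplant can reach cotyledonary embryos in about a month. Score embryos and callus separately, and exclude somatic growth at the cut filament.
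7. Transfer cotyledonary embryos to the step 3 recipe without zeatin riboside.
8. Check plants by flow cytometry and with markers heterozygous in the parent. Doubled haploids should retain under about 5% heterozygosity.

If embryos appear, divide the number you need by normal embryos per plated anther to size the next batch. Omit albino and abnormal ones, and expect to lose over half of the rest before plants are established.

The evidence comes from one common eggplant family in one laboratory and season, so your comparison is the real test for gboma. The media also differ in salts, sugar and gelling agent, so use the whole recipe instead of swapping only the hormone.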